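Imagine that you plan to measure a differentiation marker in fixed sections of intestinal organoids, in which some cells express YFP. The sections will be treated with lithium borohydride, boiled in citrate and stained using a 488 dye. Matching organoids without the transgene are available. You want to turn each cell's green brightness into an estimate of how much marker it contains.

Light from sources sharing a channel adds together, so green = dye + remaining YFP + background. Subtracting background therefore isolates the dye only when no YFP remains.

YFP can survive both treatments in fixed zebrafish retina, with results varying between labs, so survival is a risk to check in organoids.

Leaving sections unstained makes the dye term zero. Image them before and after your exact treatment, at staining exposure. Treated non-transgenic sections supply the background, so remaining YFP = treated transgenic − treated non-transgenic. Unless that difference is indistinguishable from zero, measure your marker in far-red.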